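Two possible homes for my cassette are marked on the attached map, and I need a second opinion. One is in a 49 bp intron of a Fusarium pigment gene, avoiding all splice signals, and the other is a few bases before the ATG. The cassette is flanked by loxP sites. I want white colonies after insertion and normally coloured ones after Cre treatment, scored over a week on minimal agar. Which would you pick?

Pick the site before the ATG. The cassette switches the gene off from either position, but Cre leaves a 34 bp loxP scar. In a short Fusarium intron, that scar can substantially impair function even with intact splice signals, whereas just upstream it can be nearly harmless. Since results differ between labs, grow equal plugs of confirmed excisants beside the wild type and white parent, comparing onset and depth of colour. Build at 7 bp upstream and expect colour largely to return, switching to another site if it stays weak.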